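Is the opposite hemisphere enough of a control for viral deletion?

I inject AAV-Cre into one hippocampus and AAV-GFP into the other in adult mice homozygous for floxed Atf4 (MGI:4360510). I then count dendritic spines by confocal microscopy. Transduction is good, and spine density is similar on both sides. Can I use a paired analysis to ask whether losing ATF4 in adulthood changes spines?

Pairing won't help if neither hemisphere ever had ATF4. Your allele has been described as null without Cre, because the loxP cassette disrupts the donor splice site following exon 1. The protein evidence is from sensory ganglia only, so check hippocampus. Sequence across the insertions, then measure ATF4 in thapsigargin-treated hippocampal cultures from Cre-negative homozygotes and wild-type littermates, confirming stress with an independent marker. If wild types induce it and homozygotes don't, your injections cannot test adult loss. Use local knockdown in wild-type mice or a validated conditional allele.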